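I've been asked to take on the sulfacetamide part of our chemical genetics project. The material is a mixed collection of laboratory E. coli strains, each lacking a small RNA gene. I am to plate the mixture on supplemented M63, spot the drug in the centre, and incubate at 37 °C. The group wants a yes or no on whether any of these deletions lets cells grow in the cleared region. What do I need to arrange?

The drug diffuses outward and suppresses the lawn, and a resistant cell within that region becomes a data point only after it has divided enough for me to see it. A blank region can therefore mean either no mutants or no visible colonies yet. With sulfonamides in this setup, resistant colonies come up late, deletion mutants included. I can't give the group a "no" at the usual 48 hours.

Perhaps the cells are partly inhibited throughout, or perhaps they sit idle until inhibition eases. I needn't settle that, since waiting helps both ways. Checking growth on plain medium won't guide me, because these mutants grow normally there.

So I need seven days of incubator space and a humid box. I also need parent-only plates, spread and spotted identically and kept just as long, to show me the background. A week is known to recover mutants, though it wasn't chosen by testing it against earlier readings and may be longer than necessary. I'll score on day seven, give retests a week as well, and report "no resistance detected" only if the zones stay empty that long.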